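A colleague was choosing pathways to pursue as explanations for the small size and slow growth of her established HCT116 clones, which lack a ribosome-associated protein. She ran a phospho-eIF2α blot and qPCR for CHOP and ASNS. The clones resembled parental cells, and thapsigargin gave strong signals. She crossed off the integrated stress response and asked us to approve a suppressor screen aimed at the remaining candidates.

Her positive control is an acute, severe stress, whereas her clones have had many passages to adapt to a mild defect. Weak, chronic activation can leave all her markers unchanged, so the screen may omit a real cause.

Before approving it, we should ask her to measure ATF4 translation. She needs a red reporter behind ATF4's two upstream open reading frames, plus GFP under a separate copy of the same promoter. On four days of flow cytometry, she should divide each sample's median per-cell red/GFP by that day's vehicle-treated parental value, checking that falling GFP does not explain any rise. Values reproducibly above 1 across clones, reversed by both ISRIB and re-expression, indicate activation. The approach has limited validation and no established cutoff, which makes those reversals essential.

She must then test each phenotype separately. She can grow clones and parental cells with vehicle or ISRIB for about a week, and ask whether size and growth improve more in the clones. The pathway could explain one without explaining the other, and that determines which phenotype she should screen.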